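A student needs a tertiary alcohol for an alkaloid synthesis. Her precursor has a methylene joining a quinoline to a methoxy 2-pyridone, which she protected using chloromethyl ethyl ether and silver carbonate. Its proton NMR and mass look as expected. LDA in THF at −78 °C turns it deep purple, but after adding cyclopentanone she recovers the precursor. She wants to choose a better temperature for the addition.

**1. What should she establish before changing the temperature?**

She should locate the protecting group. Despite the usual silver rule, these conditions can alkylate only nitrogen, and neither mass nor the methylene proton singlet settles the matter. That methylene's carbon resonates near 91 ppm on oxygen and around 71–78 ppm on nitrogen.

**2. Does the purple colour show that her precursor is suitable?**

No. Either isomer can give the colour, yet the N-isomer can fail to add to ketones, possibly because its anion is too stable. Ring systems differ and evidence is limited, so she should test the addition with confirmed O-ether.

**3. What should she do if the signal is at 75 ppm?**

She should redo the protection without silver, avoiding low-polarity solvents, which also favour nitrogen. In a hood, she should stir unprotected pyridone in dry DMF (0.3 M) with DIPEA (2 equivalents) and the carcinogenic chloromethyl ether (3 equivalents) for 3 hours at room temperature. Oxygen may then win by about fourfold. After aqueous workup and chromatography, she should verify the isomer and retry her original addition.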